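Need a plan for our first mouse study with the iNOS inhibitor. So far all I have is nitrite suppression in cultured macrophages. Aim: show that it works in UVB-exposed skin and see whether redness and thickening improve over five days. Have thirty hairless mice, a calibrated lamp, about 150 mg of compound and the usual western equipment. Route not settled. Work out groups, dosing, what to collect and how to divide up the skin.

I'd dose IP, since topical compound could act as a sunscreen. Use six mice to establish the minimal erythema dose (MED) and tolerability, then eight each for sham plus vehicle, UVB plus vehicle, and UVB plus inhibitor.

Give two MEDs once, then start 10 mg/kg twice daily, adjusting to any published dosing. That needs about 20 mg.

Record redness and skinfold thickness daily, blinded. Biopsy at 24 to 48 hours if approved, since iNOS may fade by day five. Collect plasma and skin two hours after the last dose. Match that interval across groups and biopsies, since skin nitrotyrosine may rebound as the drug clears. Your inhibitor's duration is unknown, so check timing in the pilot mice.

Fix one third of the exposed skin for histology, and freeze the other thirds for nitrate plus nitrite and for iNOS and nitrotyrosine westerns. Nitrate plus nitrite, by fluorometric kit, is your main evidence of inhibition, because iNOS protein needn't fall.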